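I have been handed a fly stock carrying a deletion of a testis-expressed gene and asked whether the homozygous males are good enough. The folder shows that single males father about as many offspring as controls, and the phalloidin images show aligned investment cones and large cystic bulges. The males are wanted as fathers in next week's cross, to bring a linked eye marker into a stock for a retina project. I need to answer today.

What could these data be hiding? They would mislead me if I wanted to claim that spermatids individualize normally. Good cysts can supply enough sperm while their neighbors fail, and cones can travel together without wrapping spermatids or stripping out their cytoplasm. For that claim I would need electron microscopy of mature cysts, with one score for membrane enclosure and another for cytoplasm removal.

But these males only have to pass on an eye marker. The quantity that matters is their ability to father offspring, and the single-male crosses measured exactly that. Even if some cysts fail, the remainder evidently provide enough sperm. Nothing I could see in a thin section would change next week's cross.

I will therefore accept the fertility counts, collect virgins and set up the usual number of vials. My reply will say that the males breed about as well as controls and are fine to use. In the stock record I will enter, "Homozygous males are fertile, and cone movement appears normal."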